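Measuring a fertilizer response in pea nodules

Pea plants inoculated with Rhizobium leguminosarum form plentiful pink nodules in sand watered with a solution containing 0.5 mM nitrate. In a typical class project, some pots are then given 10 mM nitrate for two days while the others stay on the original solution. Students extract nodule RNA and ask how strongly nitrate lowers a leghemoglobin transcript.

A quick ratio of these groups risks understating the response, because even nitrate that allows healthy nodulation can depress leghemoglobin transcripts in the comparison pots. Instead, grow the inoculated peas without nitrogen fertilizer. Leave one set that way, give separate sets 0.5 and 10 mM nitrate for the last two days, and harvest simultaneously. Divide nitrate-free expression by expression at each dose to obtain fold repression. In Lotus japonicus, expect the low dose alone to remove very roughly half. Peas may behave differently, which your 0.5 mM set will reveal.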